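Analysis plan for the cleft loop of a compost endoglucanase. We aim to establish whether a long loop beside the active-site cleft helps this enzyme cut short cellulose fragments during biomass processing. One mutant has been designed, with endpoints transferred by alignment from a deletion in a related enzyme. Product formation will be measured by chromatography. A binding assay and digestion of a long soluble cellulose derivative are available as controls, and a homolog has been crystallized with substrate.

Segments annotated as loops sometimes end in ordered residues that position the substrate. Removing one such hinge can cripple an enzyme even when the rest of the segment is unnecessary. We will therefore draw no conclusion about the loop from the transferred deletion alone.

Before cloning, we will place both endpoints on the homolog's substrate-bound structure and flag nearby residues touching the sugar chain. Where the structure is uninformative, we will flag conserved residues at the loop's edges.

The primary construct will lack only the disordered, variable interior and retain all flagged positions. The transferred deletion will be paired with an add-back restoring only the suspect boundary residue. Should there be no clear suspect, we will shorten the deletion from each end in separate constructs. Each suspect will also be replaced by alanine in the full-length enzyme. We will check folding for every protein.

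Each variant and wild type will be assayed on short fragments across a thousandfold range of enzyme concentrations, with substrate and time fixed. The outcome will be the concentration needed for 25% conversion, divided by the corresponding wild-type concentration. Variants that never reach that conversion will be reported with a lower bound.

We will assign the defect to the hinge if the interior deletion and add-back behave roughly like wild type while the alanine mutant is impaired. The body will then be called dispensable for this reaction. If folded variants with intact hinges remain impaired, we will conclude that the body probably contributes and substitute its conserved residues in groups to allow for redundancy.

Neither control will decide between these readings. Substrate can bind normally while poorly positioned, and a long chain may mask the loss of either hinge or body.

This reasoning has limited direct support, drawn from polymerase work, so we presume neither outcome. Claims about other loops or crystalline cellulose will require their own comparison.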